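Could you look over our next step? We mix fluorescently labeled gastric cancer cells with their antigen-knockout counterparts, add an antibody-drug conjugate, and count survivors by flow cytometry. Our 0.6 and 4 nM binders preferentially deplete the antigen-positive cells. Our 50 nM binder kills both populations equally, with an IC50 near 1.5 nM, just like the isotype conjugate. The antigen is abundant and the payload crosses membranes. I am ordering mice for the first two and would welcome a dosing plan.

Order mice for the third as well, provided it passes a direct check. Your knockout comparison has the same blind spot as an ordinary viability plate. Both populations die nonspecifically around 1.5 nM, where that antibody's occupancy, C/(C + Kd), is roughly 1.5/51.5, or 3%. Equal depletion is unsurprising even for a useful conjugate, and looser binding may improve its spread through tumors and its persistence in blood.

Stain both lines briefly in the cold with each conjugate, going up to about 1 µM, and test internalization separately at 37°C. Keep every good-quality conjugate that binds specifically and enters cells.

Give those and the isotype at matched loading and equimolar doses, using your expected active dose, one third, and one ninth. Go lower if they remain tied. Follow tumors for six to seven weeks, stain satellite tumors for human IgG on day two, and collect blood through at least day 21.

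Pick whichever holds tumors down at low doses with acceptable tolerability. Precedent is too thin to promise that it will be the 50 nM binder.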